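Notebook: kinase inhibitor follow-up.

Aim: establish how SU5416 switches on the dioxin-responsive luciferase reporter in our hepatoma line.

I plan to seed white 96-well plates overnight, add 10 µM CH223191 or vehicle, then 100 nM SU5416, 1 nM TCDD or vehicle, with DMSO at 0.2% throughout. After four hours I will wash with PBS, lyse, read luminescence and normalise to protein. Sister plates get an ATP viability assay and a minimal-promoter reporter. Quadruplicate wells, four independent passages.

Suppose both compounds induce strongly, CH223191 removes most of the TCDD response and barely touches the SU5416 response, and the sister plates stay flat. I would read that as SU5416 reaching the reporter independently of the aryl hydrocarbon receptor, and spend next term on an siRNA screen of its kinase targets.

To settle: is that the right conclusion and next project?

The inference requires that CH223191 block the aryl hydrocarbon receptor whichever ligand is driving it. Some simpler explanations deserve attention first. Toxicity could distort the normalised signal, but flat ATP readings after only four hours make that unlikely. Luciferase stabilisation or a general rise in transcription should also lift the minimal-promoter reporter, which stays flat. SU5416 is coloured, but washing and the low dose leave little scope for optical interference, and DMSO is matched throughout.

The antagonist itself is harder to dismiss. Loss of the TCDD response shows that CH223191 enters the cells and opposes TCDD. However, its antagonism is ligand-selective: it works well against halogenated aromatic hydrocarbons and can work poorly against structurally different agonists, probably because they occupy the binding pocket differently. SU5416 is a flat, conjugated indolinone, quite unlike TCDD, and is itself a potent agonist of this receptor. Even a hundredfold excess of antagonist therefore cannot guarantee blockade, though findings on how far SU5416 escapes CH223191 vary from lab to lab. Direct receptor activation could produce every observation described, including the quiet sister plates.

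The kinase explanation also has weaknesses. Dioxin response elements are chiefly read by the receptor and its partner ARNT, so strong induction confined to that reporter points towards them. Moreover, 100 nM is at the low end for inhibiting the usual kinase targets in cells, and hepatoma cells may express little VEGFR2. Another antagonist could add evidence, but a negative result would carry similar ambiguity. Removing the receptor tests its involvement regardless of how the ligand binds.

The proposed reading carries a high risk of being wrong, and SU5416 very probably acts through the receptor. One change is warranted before committing to the screen: repeat the assay after knocking out AHR in this line, with loss of the TCDD response confirming functional removal. If SU5416 induction disappears too, the receptor is required and the rationale for the screen falls away. Only if substantial induction survives would a term spent on kinase targets be justified.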